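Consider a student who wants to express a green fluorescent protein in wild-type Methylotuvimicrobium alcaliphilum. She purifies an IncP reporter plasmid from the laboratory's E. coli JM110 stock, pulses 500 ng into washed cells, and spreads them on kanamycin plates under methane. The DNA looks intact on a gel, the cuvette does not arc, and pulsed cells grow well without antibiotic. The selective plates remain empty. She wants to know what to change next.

Remake the plasmid in a Dam⁺ Dcm⁺ strain of E. coli, such as TOP10 or DH10B, before altering the pulse. JM110 lacks both methyltransferases. Its DNA suits many bacteria that destroy methylated molecules, but in M. alcaliphilum it can yield no transformants at all. BL21 is a poor substitute because it lacks Dcm. Methylation may shield sites that the recipient cuts, and no voltage can supply that protection. The mechanism is unproven and the evidence is narrow, so run the old preparation beside the new one as a check.

Include a known replicating vector grown in the new host and a sample without DNA. With the DNA source fixed, compare washes, voltages and recovery periods about three times each. Express efficiency as colonies / (micrograms of DNA × fraction plated), and verify colonies by PCR.

If IncP vectors still establish poorly, consider a recipient cured of its native plasmid, which appears to compete with them. This separate obstacle also affects conjugation. Curing helps greatly with that route, although its benefit for electroporation is only inferred.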